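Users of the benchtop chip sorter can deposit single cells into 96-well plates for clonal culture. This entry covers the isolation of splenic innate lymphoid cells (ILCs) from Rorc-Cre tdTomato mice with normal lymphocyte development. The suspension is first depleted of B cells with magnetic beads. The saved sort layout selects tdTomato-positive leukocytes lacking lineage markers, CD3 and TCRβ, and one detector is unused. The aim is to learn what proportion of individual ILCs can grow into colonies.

1. Put CD5 on the unused detector. With the saved layout alone, roughly 40–80% of wells could receive a T cell. Reporter-positive αβ T cells are plentiful and can shed their CD3 and TCRβ signals together through downregulation, while CD5 stays bright. Burying CD5 in the lineage channel would hide how many there are.
2. Apply the saved gates to live, single, CD45-positive events and display CD5. Position the cutoff with a fluorescence-minus-one sample and that spleen's T cells, so both negative and positive references are available.
3. Deposit only CD5-negative cells. A correction afterwards cannot tell you which colonies came from ILCs.
4. Save the plot and each donor's CD5-positive fraction, f. Estimate ILC yield as the original gate count × (1 − f), because the range above is based on few animals and varies with the panel.
5. When first adopting the layout, collect both fractions for Trac and Trdc quantitative PCR against αβ T, γδ T and non-T controls. Abundant Trac in the rejected cells supports T cell identity, although it does not prove receptor rearrangement.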